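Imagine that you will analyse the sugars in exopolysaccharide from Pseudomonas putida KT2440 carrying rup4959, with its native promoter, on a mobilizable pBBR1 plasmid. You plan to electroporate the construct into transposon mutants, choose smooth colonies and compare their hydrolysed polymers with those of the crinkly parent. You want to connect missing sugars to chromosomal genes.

**1. What must precede the sugar analysis?**

Verify each candidate's plasmid, cure it, reintroduce intact plasmid by triparental mating, and score at least 50 exconjugants on selective LB after 48 hours at 30°C.

**2. Why not trust the original colony?**

Some such plasmids reportedly come out rearranged after electroporation, but not conjugation, so smoothness might reflect plasmid damage. A few mutants also give two clone types even after mating.

**3. Which strains deserve analysis?**

Use mating from the outset, and analyse mutants that stay smooth with intact plasmid alongside their complemented derivatives.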